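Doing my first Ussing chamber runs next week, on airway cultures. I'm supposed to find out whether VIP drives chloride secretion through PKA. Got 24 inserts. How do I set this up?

I'd measure short-circuit current responses to a submaximal VIP dose, with and without a PKA inhibitor. Saturating VIP can leave enough PKA active to hide real dependence.

Use Krebs bicarbonate with glucose on both sides at 37°C, gassed with 95% O2 and 5% CO2. Zero the electrode offset and compensate fluid resistance with a blank insert, then mount the cultures, clamp to 0 mV and allow 15 to 20 minutes to settle. Pulse periodically to follow resistance, usually a few hundred ohm·cm² or more.

I'd divide the inserts this way:

- Use four for practice and to confirm a forskolin response.
- Use four for cumulative VIP curves, from 0.1 nM to 1 µM, to find the EC50.
- Use twelve for six matched pairs of vehicle and inhibitor, run side by side.
- Keep four as spares, or for confirming chloride secretion with 100 µM basolateral bumetanide.

For the paired runs, add these in order, waiting for each plateau:

- Pretreat both sides with vehicle or Rp-8-Br-cAMPS, starting at 100 to 300 µM for 30 to 45 minutes, and keep it present.
- Add 10 to 100 µM amiloride apically to remove sodium absorption.
- Add VIP basolaterally at about its EC50.
- Add 10 µM forskolin with 100 µM IBMX to show secretory capacity. This may overcome the inhibitor.
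- Finish with 10 to 20 µM CFTRinh-172 apically.

Compare the VIP-evoked current per cm² within pairs. A smaller rise with preserved resistance supports PKA involvement. If the antagonist is too costly at your bath volume, 10 to 20 µM H89 is cheaper, though less selective. If currents are tiny in the pilot, use low-chloride apical solution throughout to increase the driving force.

Make VIP stocks in low-binding tubes with 0.1% BSA because it sticks to plastic, and wash the chambers thoroughly, since forskolin and CFTRinh-172 carry over.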